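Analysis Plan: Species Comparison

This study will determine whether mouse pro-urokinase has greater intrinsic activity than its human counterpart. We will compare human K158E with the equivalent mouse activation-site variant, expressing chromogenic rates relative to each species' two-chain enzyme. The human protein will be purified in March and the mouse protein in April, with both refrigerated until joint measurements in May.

A direct comparison could mistake stock age for a species difference. Human K158E, despite resisting plasmin, can become activated at 4 °C through cleavage after residue 158, apparently by urokinase. Both proteins will therefore enter PBS, pH 7.4, with 10 mM benzamidine directly after dialysis. We will analyze only rates recorded immediately after size-exclusion removal of the inhibitor. The human evidence is slight, and neither mouse self-activation nor lasting protection is assumed. Each batch will be tested fresh and then weekly, and replaced if activity increases beyond replicate error.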